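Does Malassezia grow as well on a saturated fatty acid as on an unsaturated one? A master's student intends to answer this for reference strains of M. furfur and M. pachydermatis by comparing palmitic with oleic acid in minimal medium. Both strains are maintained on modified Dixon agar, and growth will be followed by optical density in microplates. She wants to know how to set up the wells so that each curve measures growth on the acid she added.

The design follows from the sources of turbidity in a well. Approximately,

OD600 = background + inoculum + R + D + kF.

Here R is growth on residual lipid, D is growth on the detergent, F is the growth that the added acid could support, and k describes how far the carrier permits it.

The factor k matters most, since no correction can recover F when k is zero. Brij-58 is the obvious carrier because it works for Saccharomyces synthase mutants. For starved cells of these two species, however, it gives no growth on either acid at 1 mM, at anything from 0.001% to 1% detergent. The reason is unknown, and a faint rise in unstarved cultures may simply be R. In 1% Tergitol NP-40, a product distinct from Nonidet P-40, both acids support efficient growth. Therefore, warm each acid into 10% Tergitol at 10 mM, filter, and rewarm the palmitic stock before use.

That choice also sets D to zero, because Tergitol alone supports no growth. Tweens would contribute mixed fatty acids.

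To remove R, collect colonies in water without Tween. Shake them at about 5 million cells per ml for three days at 33°C in minimal medium containing neither lipid nor detergent. With viability halving about weekly, the surviving fraction is 0.5^(3/7), or roughly three quarters.

Add 15 µl each of cells and stock to 120 µl of minimal medium. Shake at 33°C and read every hour for 72 hours. Subtracting a matching cell-free well removes the background, and subtracting the corrected starting value removes the inoculum. What remains is growth on the acid, provided microscopy rules out palmitic acid aggregates.

Controls test these assumptions. Cells in Tergitol alone should stay flat, cells returned to Dixon should restart in about a day, and 2 g/l ox bile with Tergitol should exceed either acid. Expect the two acids to be comparable. If viable cells fail on palmitic acid, suspect k.

The carrier effect is known from only one strain per species, and less securely for M. pachydermatis. She should verify it by running each detergent with and without palmitic acid.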